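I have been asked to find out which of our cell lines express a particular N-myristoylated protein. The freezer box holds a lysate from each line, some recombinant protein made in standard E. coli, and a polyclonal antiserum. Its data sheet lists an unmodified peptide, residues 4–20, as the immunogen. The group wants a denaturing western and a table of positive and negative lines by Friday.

I should expect that the myristoylated band could be faint or missing. The peptide omits Gly2, but nearby myristate can still defeat a polyclonal serum after SDS. My recombinant control lacks the lipid, so it cannot reassure me.

That warning comes from just one antiserum, and ours may be fine. I will probe duplicate dilution series with it and with an antibody against a distant epitope. If the serum-to-reference ratio is much lower in lysates than in the recombinant control, I will suspect masking and build the table from the distant antibody.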